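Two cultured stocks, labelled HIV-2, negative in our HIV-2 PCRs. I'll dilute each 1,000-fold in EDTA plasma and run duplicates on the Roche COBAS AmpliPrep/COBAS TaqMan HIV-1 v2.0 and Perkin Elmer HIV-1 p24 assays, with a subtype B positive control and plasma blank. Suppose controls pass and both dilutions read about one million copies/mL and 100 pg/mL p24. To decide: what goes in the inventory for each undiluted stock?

My calibrators and positive control are HIV-1, while the labels say HIV-2, so I first wonder whether a concentrated HIV-2 culture could cross-react. A subtype B control and a blank wouldn't reveal that. The capsid proteins are related, and some p24 assays do respond to HIV-2, so I wouldn't trust antigen alone. The RNA assay, though, targets HIV-1 gag and LTR sequences. The readings correspond to a billion copies/mL in the stocks, so even one percent cross-detection would require about 10^11 HIV-2 copies/mL, an implausibly rich ordinary culture. That abundant virus would also have to escape my HIV-2 PCRs.

I can check the two readings against each other. A picogram of p24 corresponds to roughly ten thousand virions with two genomes each, so 100 pg/mL predicts roughly two million copies/mL. That agrees well with the measured million. Two unrelated cross-reactions would be unlikely to land on the ratio expected for real HIV-1.

Does the calibration carry over to these samples? After 1,000-fold dilution they are essentially EDTA plasma, the matrix intended for the RNA assay, and the reading is within its range. The dilution removes most culture-medium effects, while normal pipetting error is small. A non-B subtype could shift recovery, particularly for p24, and free capsid could add antigen. Those effects might move the numbers a few-fold, but they wouldn't change the species or the order of magnitude of the RNA estimate.

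I'd enter each stock as HIV-1, originally labelled HIV-2, at approximately 1 × 10^9 RNA copies/mL and 100 ng/mL p24, noting that both values are back-calculated from a 1,000-fold dilution. I'd record HIV-2 as not detected by our PCRs and the subtype as undetermined pending sequencing, then notify the supplier.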